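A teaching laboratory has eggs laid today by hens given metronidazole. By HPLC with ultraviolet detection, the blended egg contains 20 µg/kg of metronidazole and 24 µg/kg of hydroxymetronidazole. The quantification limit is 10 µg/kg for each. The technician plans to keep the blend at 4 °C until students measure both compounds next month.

**1. Will the students be able to quantify them?**

Probably not, because both decline in refrigerated egg. After a month, expect roughly 20 × 0.40 = 8 µg/kg of metronidazole and 24 × 0.25 = 6 µg/kg of metabolite, both below the limit.

**2. What should the technician do?**

Freeze single-use portions today at −20 °C, where both keep for a month.

**3. What if no freezer is available?**

Choose a method and calibration reaching well below 6 µg/kg. The factors rest on limited evidence, so reassay the blend while there is time to adjust.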